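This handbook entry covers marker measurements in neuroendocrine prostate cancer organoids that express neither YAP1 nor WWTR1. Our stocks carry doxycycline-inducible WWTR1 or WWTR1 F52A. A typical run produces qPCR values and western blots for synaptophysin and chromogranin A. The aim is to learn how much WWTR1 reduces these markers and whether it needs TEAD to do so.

Disabling TEAD binding does not necessarily make WWTR1 inactive. In virus-positive Merkel cell carcinoma, F52A can drive T antigen upward while wild-type drives it downward. Support comes from a single line, so determine what F52A does in organoids as follows.

1. Include matched inducible GFP organoids in every run, because both WWTR1 constructs need a neutral comparison.
2. Keep uninduced wells of all three, because starting marker levels can differ.
3. Extract RNA before viability drops, since dying cells distort expression.
4. Confirm that CCN1 rises with wild-type alone. This checks TEAD activation but cannot exclude other F52A activities.
5. Calculate log2(induced/uninduced) per line, then subtract the GFP result from each construct's result. Never normalize to F52A, because any increase it causes would be credited to wild-type as extra repression.
6. Test both values two-sided, because either may rise. A wild-type fall with steady or increased expression under F52A supports TEAD dependence. Matching falls suggest stress or a TEAD-independent mechanism.
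7. Repeat the comparison on blots, because agreement with RNA strengthens either conclusion.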